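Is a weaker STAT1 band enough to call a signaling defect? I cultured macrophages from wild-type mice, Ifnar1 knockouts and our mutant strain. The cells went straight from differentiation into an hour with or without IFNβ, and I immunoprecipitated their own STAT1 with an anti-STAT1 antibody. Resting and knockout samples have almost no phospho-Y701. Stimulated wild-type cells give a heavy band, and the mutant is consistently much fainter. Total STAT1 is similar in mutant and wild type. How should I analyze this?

Divide each phospho-Y701 signal by total STAT1 from the same sample, and compare how far that ratio rises with IFNβ in each genotype. Fold induction is the stimulated ratio over the resting ratio. Where the resting band is indistinguishable from the membrane background, show the ratios themselves, since a tiny denominator makes the fold change unstable. Stay within the detector's linear range and treat each mouse as one replicate.

Extra caution is needed when STAT1 is transiently overexpressed from a plasmid. In some systems, that protein becomes phosphorylated even without the type I interferon receptor, which shrinks the apparent induction and can hide a defect. You captured the STAT1 that the macrophages make themselves, so that concern doesn't apply. Your nearly empty resting and Ifnar1-knockout lanes also show that the signal depends on both the cytokine and its receptor.

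Read the blot in the usual way. A reproducibly smaller rise in the mutant means that IFNβ-induced STAT1 phosphorylation is impaired, and there is no need to redesign the assay.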